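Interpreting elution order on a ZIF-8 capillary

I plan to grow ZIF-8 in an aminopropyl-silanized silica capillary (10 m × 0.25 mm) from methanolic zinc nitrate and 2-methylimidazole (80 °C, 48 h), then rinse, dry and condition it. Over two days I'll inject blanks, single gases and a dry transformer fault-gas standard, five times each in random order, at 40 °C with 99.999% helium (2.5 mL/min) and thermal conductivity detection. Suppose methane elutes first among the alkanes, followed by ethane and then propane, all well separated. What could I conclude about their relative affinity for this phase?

You could conclude that affinity for this phase at 40 °C increases from methane to ethane to propane. At the same flow and temperature, later elution means greater partitioning into the coating, and this order fits the stronger dispersion interactions of larger, more polarizable alkanes with ZIF-8.

Coating loss could shift retention times, but two days of dry gases and pure helium at 40 °C are very mild conditions for conditioned ZIF-8. Any slight drift would not reverse well-separated peaks, and your randomized repeats would reveal it. The single-gas injections establish peak identities, so the ranking stands. To quantify it, compare retention factors, k = (tR − t0)/t0, where t0 is the hold-up time.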